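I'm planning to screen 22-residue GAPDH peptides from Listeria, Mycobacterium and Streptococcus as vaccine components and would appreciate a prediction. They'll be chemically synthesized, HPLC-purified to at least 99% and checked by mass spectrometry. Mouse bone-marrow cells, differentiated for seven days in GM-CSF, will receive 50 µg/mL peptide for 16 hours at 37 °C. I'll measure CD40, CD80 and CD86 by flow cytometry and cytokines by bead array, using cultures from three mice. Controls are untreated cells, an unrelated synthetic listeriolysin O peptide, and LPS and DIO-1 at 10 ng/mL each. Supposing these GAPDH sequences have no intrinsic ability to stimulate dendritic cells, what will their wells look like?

I'm asking what a peptide well receives, besides the sequence, that an untreated well doesn't. Endotoxin comes to mind first, because HPLC purity and mass spectrometry don't exclude it, and batch-specific contamination wouldn't cancel against the listeriolysin peptide. Reaching a stimulatory 0.1 ng/mL would take about two parts per million by mass. That is a real concern for proteins made in bacteria, but chemical synthesis has no bacterial source, and reversed-phase purification removes contaminants further. With clean water and handling, I think it unlikely.

Then there is the trifluoroacetate counterion, which varies with peptide charge and so won't cancel exactly either. At 50 µg/mL, a 22-residue peptide is roughly 20 µM, bringing perhaps 40 to 100 µM trifluoroacetate. The medium buffers that easily, and I wouldn't expect it to mature dendritic cells.

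GM-CSF cultures also mature somewhat on their own and with pipetting, but equally handled wells from the same mouse share that background.

I therefore expect the GAPDH wells to look like the untreated wells, and like the listeriolysin control if it is also inert. They should show low CD40, moderate baseline CD80, a minority of CD86-high cells and background cytokines. LPS should clearly raise the markers along with TNF and IL-6, as should DIO-1 if active at that dose.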